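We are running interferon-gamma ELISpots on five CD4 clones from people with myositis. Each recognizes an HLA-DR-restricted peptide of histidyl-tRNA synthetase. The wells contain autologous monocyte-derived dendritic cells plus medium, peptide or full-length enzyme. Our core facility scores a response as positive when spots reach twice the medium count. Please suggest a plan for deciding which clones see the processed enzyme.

Histidyl-tRNA synthetase is needed for translation, so the dendritic cells in your medium wells already contain the antigen. If they display the relevant peptide, an autoreactive clone will produce spots there and may never double its count.

Repeat the assay with anti-HLA-DR and a matched isotype, at 10 µg/mL each, in separate medium wells and enzyme wells. Duplicate that layout using autologous monocytes, which are less sensitive presenters but may reveal a need for added enzyme. Keep peptide controls, and add presenters alone, clones alone and an unrelated clone. Plate few enough T cells to keep spots countable.

Make two subtractions for each presenter. Enzyme minus medium measures the effect of loading. Medium with isotype minus medium with anti-DR measures recognition already under way. Judge both against replicate scatter and the unrelated clone.

Keep any clone with abundant, blockable medium spots, and assess its enzyme response on monocytes. Evidence for such baseline recognition is limited, and another DR-bound peptide could explain it. Check whether partial knockdown of the enzyme lowers the spots while the presenters remain healthy.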